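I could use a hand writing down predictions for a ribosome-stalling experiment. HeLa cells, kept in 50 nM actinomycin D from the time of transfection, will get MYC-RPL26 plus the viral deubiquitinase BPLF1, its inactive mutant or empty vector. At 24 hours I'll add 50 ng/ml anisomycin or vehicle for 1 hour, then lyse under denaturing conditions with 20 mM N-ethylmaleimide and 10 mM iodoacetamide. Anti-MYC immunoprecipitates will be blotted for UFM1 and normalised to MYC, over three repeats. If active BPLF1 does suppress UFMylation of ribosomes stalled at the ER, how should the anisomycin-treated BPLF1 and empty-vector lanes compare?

Tagged ribosomal proteins work as reporters in growing cells that are assembling new ribosomes. Newly made RPL26 enters the nucleolus and joins nascent pre-rRNA, with little exchange expected into mature subunits. Some unincorporated protein is normally tolerable, because enough of the tag reaches working ribosomes.

These cells lack that property. Actinomycin D at 50 nM strongly inhibits RNA polymerase I, and it is present from transfection, hours before appreciable MYC-RPL26 appears. Polymerase II is less sensitive, so the construct may still be expressed, but almost no pre-rRNA will remain to receive it. The tagged protein will be largely free or degraded, while anisomycin stalls older ribosomes carrying untagged RPL26. Because the UFM1 ligase recognises RPL26 on 60S subunits at the ER, free protein should be a poor substrate, and any modification of it would not report stalling. Denaturing immunoprecipitation and MYC normalisation cannot distinguish free from incorporated protein, so a good MYC band would give false reassurance.

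A day of actinomycin D also stresses HeLa cells and may reduce survival and BPLF1 expression, but that is secondary to the assembly block.

As planned, both anisomycin-treated lanes should show little or no UFMylated MYC-RPL26, with no interpretable difference even if BPLF1 does suppress the modification. Omit actinomycin D, allow roughly 24 to 48 hours for incorporation, and confirm that MYC sediments with 60S, 80S and polysome fractions. Alternatively, measure endogenous RPL26 UFMylation in ribosome pellets, provided most cells express BPLF1. With either repair, the prediction is that anisomycin raises UFMylated RPL26 in empty-vector cells, active BPLF1 gives weaker bands, and the inactive mutant resembles empty vector if suppression requires catalysis.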